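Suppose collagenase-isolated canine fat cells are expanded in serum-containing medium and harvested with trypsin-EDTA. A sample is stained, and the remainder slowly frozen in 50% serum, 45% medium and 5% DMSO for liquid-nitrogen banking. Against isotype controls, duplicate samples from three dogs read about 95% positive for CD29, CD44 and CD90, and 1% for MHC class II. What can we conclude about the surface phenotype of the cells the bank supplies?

CD29, CD44 and CD90 are characteristic of cultured mesenchymal stromal cells, which normally display little MHC class II unless stimulated. The isotype controls account for nonspecific binding, so 95% represents nearly uniform expression, while 1% is around background. The strong signals also show that the three positive markers survived harvesting, and agreement across three dogs makes an individual peculiarity unlikely.

The stained sample was taken before freezing, though, and the bank supplies thawed cells. For that to change the answer, freezing would have to select a different population or alter what the survivors display.

Selection has little to work on, because only about 5% of the cells lack any one of the positive markers. As a rough illustration, even if a third of the positive cells died and every negative cell survived, the population would still be about 93% positive. Similarly, a 1% MHC class II fraction would rise only to about 1.5%.

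A change in the survivors is also unlikely. Slow freezing in 5% DMSO with plenty of serum is an ordinary way to preserve these cells, and metabolism effectively stops in liquid nitrogen. Thawing can cost some viability and leave cells temporarily stressed, but these three markers are abundant, constitutively expressed membrane proteins, so a modest dip in staining intensity would still leave the cells positive. Inducing MHC class II takes new protein synthesis in response to a signal such as interferon-γ, which freezing does not supply. The sample taken before freezing is therefore a sound guide to the viable cells recovered afterwards.

The bank can be expected to supply cells that are overwhelmingly positive for CD29, CD44 and CD90 and essentially negative for MHC class II, the surface phenotype expected of canine adipose-derived mesenchymal stromal cells.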